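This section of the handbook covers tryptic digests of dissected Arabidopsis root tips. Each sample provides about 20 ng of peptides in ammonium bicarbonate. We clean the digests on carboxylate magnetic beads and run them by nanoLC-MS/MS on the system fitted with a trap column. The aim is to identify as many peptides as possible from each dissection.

1. Mix 14.25 µL digest with 0.75 µL of 2% aqueous polyethylene glycol (equal parts PEG 200, 400, 600, 3000, 4000 and 8000). This step matters most, because 0.1% PEG can more than offset clean-up losses, which probably arise from adsorption. Do not substitute SDS: 5% clears at 250 ng, but near 10 ng, 1% costs about three quarters of identifications.
2. Add 6 µL washed beads (50 µg/µL, hydrophilic and hydrophobic 1:1) and 399 µL acetonitrile to bind the peptides. Mix, wait 5 minutes, magnetize for 2 and discard the liquid.
3. Resuspend twice in 500 µL acetonitrile to wash away contaminants.
4. Elute twice with 54 µL of 2% acetonitrile. Spin the pool at 20,000 × g for 10 minutes to remove stray beads.
5. Concentrate and acidify the supernatant, including 0.001% PEG 20,000 to limit losses in the vial.

The best dose is uncertain, so compare 0, 0.01 and 0.1% PEG with unprocessed clean digest in triplicate. Adopt the lowest that gives the full benefit.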